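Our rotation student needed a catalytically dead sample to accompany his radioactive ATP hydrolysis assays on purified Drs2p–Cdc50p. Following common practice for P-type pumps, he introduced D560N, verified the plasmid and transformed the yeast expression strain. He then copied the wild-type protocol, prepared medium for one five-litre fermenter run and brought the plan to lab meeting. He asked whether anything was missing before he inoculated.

The run should wait for a different construct. Without its phosphorylated aspartate, Drs2p is poorly expressed and Cdc50p falls with it, so five litres will probably yield too little. Missing activity might then merely reflect the loss of an accompanying contaminant.

He should make E342Q, which blocks dephosphorylation but yields as much intact complex as wild type. Because no firm figure exists for the D560N deficit, he should first purify from small, equal culture volumes and compare both subunits. Five litres divided by the mutant-to-wild-type yield ratio gives the volume to grow.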